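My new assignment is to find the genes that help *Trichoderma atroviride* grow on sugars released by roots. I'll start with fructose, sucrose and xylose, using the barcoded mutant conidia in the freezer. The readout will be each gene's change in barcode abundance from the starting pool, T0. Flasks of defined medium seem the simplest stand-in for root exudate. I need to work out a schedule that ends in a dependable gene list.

The flasks are the part I can't take for granted. With this species, liquid-grown mycelium gives replicate correlations of only around 0.1 for scores against T0. Harvesting new conidia from agar gives around 0.6. I'd see the strong, familiar sugar defects either way, but I'm after unfamiliar genes, and on xylose most liquid hits fail to recur on plates.

Still, I can't say what produces the gap. Perhaps fused hyphae make abundance erratic, or perhaps the plate procedure just spreads scores out without making them more precise. In the second case, I might gain little once I score one sugar against another. So the first job is a pilot, with xylose as the test and glucose as the control.

I'll thaw one pool for everything. T0 will be prepared the same way for both formats, as mycelium from 48 hours in potato dextrose broth containing extra amino acids, nucleic acids and vitamins. Each sugar gets three flasks, harvested at 48 hours, and three agar cultures, from which I'll collect conidia after 84 hours at 28 °C. I also need to check sporulation on all my sugars.

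From the xylose-versus-glucose scores, I'll compare correlation between replicates, scatter and how far known xylose mutants fall. If both formats are bad, I'll try more spores, more reads and additional biological replicates. I have no assurance that those will work, so I'd rerun the pilot.

For the final list, a gene needs log2 fitness under −1.5 and t under −3 against both T0 and glucose. Some sporulation mutants might slip through on plates. I'll confirm that known pathway genes are listed, and if they're too sparsely counted, I'll drop the minimum from 20 counts to 10 and tolerate a little less correlation.

I'll book the twelve pilot cultures now. If both formats do equally well, I'll use flasks, and if plates hold a clear advantage, all three sugars get screened spore to spore.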